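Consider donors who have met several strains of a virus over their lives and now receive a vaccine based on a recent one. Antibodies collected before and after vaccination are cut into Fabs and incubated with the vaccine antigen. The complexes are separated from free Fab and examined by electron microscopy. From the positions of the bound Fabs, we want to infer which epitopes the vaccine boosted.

Memory cells bind multivalently, so weak affinity can trigger recall. Imaging instead requires single Fabs to stay attached. Without rebinding, the fraction remaining at time t after separation is exp(−k_off × t), where k_off is the dissociation rate. At 0.01 per second, essentially nothing survives 30 minutes, however much Fab was added. The same Fab may hold its priming strain much longer.

Therefore, map both time points separately on the vaccine antigen and likely earlier strains, then combine the sites that increase on any antigen. Direct evidence is thin, so check added sites by competition on paired sera.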